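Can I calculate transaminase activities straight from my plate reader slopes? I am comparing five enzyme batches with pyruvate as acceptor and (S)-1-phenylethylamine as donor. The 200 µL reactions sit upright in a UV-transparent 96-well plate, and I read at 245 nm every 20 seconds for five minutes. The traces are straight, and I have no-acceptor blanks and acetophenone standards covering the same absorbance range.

Absorbance gives a dependable concentration when the light passes through something transparent, whereas suspended solids scatter it. That becomes a problem with the donor 2-(4-nitrophenyl)ethan-1-amine, which generates a red precipitate. Those reactions are shaken upside down under clear adhesive film, so that the solid forms a transparent layer, and are then read upright through that same film.

Your donor is 1-phenylethylamine. It yields acetophenone, which stays dissolved at normal assay concentrations, so there is no solid to collect. Keep the plate upright and use your slopes as planned.

Fit absorbance against concentration for the acetophenone standards, using the same buffer and volume as in the reactions. Subtract the blank's slope from each reaction's slope, in absorbance per minute, and divide by the calibration slope, in absorbance per mM. This gives mM per minute. Multiply by 0.2 mL to get µmol per minute, then divide by the milligrams of enzyme in the well. The resulting specific activities can be compared directly across your five batches.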